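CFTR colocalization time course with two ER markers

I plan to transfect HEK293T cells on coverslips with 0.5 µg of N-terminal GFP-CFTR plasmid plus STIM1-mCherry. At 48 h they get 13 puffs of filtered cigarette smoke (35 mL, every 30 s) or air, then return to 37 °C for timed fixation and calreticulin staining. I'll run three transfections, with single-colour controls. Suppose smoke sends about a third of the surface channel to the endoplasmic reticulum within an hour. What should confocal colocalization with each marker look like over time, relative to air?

I first wonder whether the tag and overexpression could create the response. They can leave extra immature CFTR in the ER, but N-terminal GFP generally preserves trafficking and leaves the C-terminal PDZ motif free. To mislead me, they would have to act specifically after smoke, which seems unlikely. Their main effect is a raised baseline in both groups. As a rough illustration, if 40% of the signal starts in the ER and 45% at the surface, moving a third of the surface pool brings the ER share to 55%, which should be visible.

Next I consider STIM1, which is also a calcium sensor. If smoke emptied ER stores, it would cluster beneath the plasma membrane and could appear to overlap surface CFTR. That needs substantial store depletion, which a rise in cytosolic calcium doesn't by itself imply. I would see the puncta and a disagreement with calreticulin, so the design already checks this.

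Could smoke residue or fixation add fluorescence? Filtering removes most of the fluorescent tar, and fixative background is shared with air, so both should be small beside overexpressed GFP. Permeabilization for staining should leave the fixed membrane proteins in place.

I therefore expect colocalization with both markers to start at the same appreciable baseline as air, then climb over tens of minutes and be clearly higher by an hour as the surface rim dims. It may lag internalization while the channel crosses endosomes. Air should stay roughly flat, and the two markers should agree in direction, though not necessarily in absolute value.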